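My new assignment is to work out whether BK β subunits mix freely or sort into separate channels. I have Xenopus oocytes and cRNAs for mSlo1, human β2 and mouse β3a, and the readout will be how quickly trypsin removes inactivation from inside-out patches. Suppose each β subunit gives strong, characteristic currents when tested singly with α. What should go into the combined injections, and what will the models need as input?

Good expression singly would tempt me to equate the tube's composition with the channels'. That fails for this pair. In oocytes, a unit of human β2 cRNA counts for about six units of mouse β3a once both are present, so an equal mix would look much like β2 alone.

First I need enough β3a to see. I'll match β2 to α by weight and add 4, 8, 12 or 24 times as much β3a, all from one set of stocks into one batch of oocytes. I also need each subunit alone to fix its digestion time constant.

Even then, my pipetted fractions won't be valid inputs. The models need the effective β2 fraction, p = sQ2/(sQ2 + Q3), with Q2 and Q3 standing for injected β2 and β3a. Six is only a rough guide to the advantage s, so I'll estimate it from my trypsin time courses.

I'll fit random mixing to all the ratios at once with a single s, do the same for segregation, and judge assembly from those two fits.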